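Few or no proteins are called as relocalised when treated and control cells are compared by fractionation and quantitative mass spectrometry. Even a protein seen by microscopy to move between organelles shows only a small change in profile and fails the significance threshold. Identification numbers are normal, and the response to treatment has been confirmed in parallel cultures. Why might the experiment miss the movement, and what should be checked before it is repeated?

Most likely, only a small share of the protein moves. Microscopy readily picks out a bright new spot, whereas fractionation averages every molecule in every cell. If 20% of the protein moves in half the cells, the profile shifts only a tenth of the way towards its destination. Quantify both proportions from your images, ideally for the endogenous protein, and choose the dose and time that maximise them.

Next, the two compartments may fractionate too similarly, so that even complete movement changes little. Overlay their marker profiles, then mix them computationally in the proportion you expect and compare that shift with your replicate scatter. If the compartments overlap, add spins around their peaks or use a density gradient.

Alternatively, noise or the analysis may be hiding a real shift. Plot the known protein in each replicate. A consistent direction suggests insufficient power, while wandering markers indicate variable preparation. Use at least four biological replicates, process treated and control side by side, and test paired profile differences or use BANDLE. Check that imputation and filtering have not erased changes. With TMT, co-isolation compresses them, which SPS-MS3 reduces.

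The movement can also be lost during preparation. Peripheral proteins fall off membranes, nuclear proteins leak out, and rapid responses reverse during harvesting. Suspect this if the protein is unexpectedly soluble in both conditions. Keep the treatment in the washes, work quickly in the cold with phosphatase inhibitors, and consider mild DSP crosslinking after checking that the organelles still separate. Analyse the nuclear pellet and cytosol too, since either could contain the moving pool.

Before repeating the full experiment, blot one pilot fractionation for your known protein and both compartment markers, imaging a coverslip from the same treated batch. Proceed when the shift is clear. If it remains tiny, organelle immunocapture or proximity labelling at the destination is better suited to detecting a small arriving pool.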